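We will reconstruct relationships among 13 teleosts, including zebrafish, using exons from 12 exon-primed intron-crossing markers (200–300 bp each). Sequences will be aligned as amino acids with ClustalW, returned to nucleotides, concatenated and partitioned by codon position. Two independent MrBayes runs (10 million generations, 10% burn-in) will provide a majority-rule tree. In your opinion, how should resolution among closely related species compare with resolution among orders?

I'll follow the substitutions that carry the signal. These markers use conserved exons to prime across variable introns, and keeping only exons leaves the fastest-changing sequence behind. I am left with roughly 2,400–3,600 bases, if the stated lengths are all exon. Could that strip out the differences between close relatives? There are still about a thousand third positions, and even 2% divergence there gives around twenty differences. That should usually suffice for distinct species, although very recent splits could remain unresolved.

Translation hides synonymous changes during alignment, but returning to nucleotides restores them, and conserved coding sequence should align easily. Concatenation pools the changes, while partitioning lets third positions have their own rate. So the recent signal reaches the analysis largely intact.

The older signal fares worse. Between orders, third positions have been overwritten repeatedly, while first and second positions in conserved exons have changed little. The model allows for multiple substitutions but cannot recover erased history. Few changes will survive to mark short, ancient branches, particularly among rapidly diverging spiny-rayed lineages. In the majority-rule tree, groupings with less than half the posterior support then collapse into polytomies.

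I also wonder whether choosing Bayesian inference could determine the pattern. To change my answer, another method would have to overturn the well-supported shallow groups or firmly resolve the deep ones. Maximum likelihood with similar models uses the same information, so I would expect much the same tree, with lower bootstrap values and disagreement mainly at nodes that were already weak.

I therefore expect better resolution among closely related species than among orders. Close relatives should group with high posterior probabilities, and a few major deep splits, such as the zebrafish lineage versus euteleosts, should hold, but several relationships among orders will probably be weakly supported or unresolved.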